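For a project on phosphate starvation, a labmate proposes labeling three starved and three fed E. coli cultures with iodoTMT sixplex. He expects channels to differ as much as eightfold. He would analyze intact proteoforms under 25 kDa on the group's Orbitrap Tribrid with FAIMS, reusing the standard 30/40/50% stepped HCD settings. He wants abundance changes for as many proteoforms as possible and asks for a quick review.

Replace the stepped scan with two scans per precursor: CID at 25% to identify it and HCD at 80% to measure its reporters. The standard settings can give convincing ratios, yet roughly three in four cysteine-containing identifications will lack a full reporter set. Inefficient release at sequencing energies is the prime suspect, although weak reporters might also be harder to pick up in a shared scan. He will identify about 30% fewer proteoforms and quantify about twice as many. Since he wants abundance changes, he should make the switch.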